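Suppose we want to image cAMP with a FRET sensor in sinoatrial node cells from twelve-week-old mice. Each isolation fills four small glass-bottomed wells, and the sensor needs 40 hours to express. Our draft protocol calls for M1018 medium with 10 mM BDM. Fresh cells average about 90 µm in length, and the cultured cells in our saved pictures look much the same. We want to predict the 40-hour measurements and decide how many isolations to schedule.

Start with what a well contains. A fraction p of its cells are spindles of mean length S, and the rest are rounded cells of mean length R. The population mean is therefore

L = pS + (1 − p)R.

Someone choosing good cells to photograph samples only the best spindles and learns nothing about p. Since R is smaller than S, L falls whenever p falls, even if every picture looks perfect.

In BDM, expect both p and L to fall by 40 hours, as they do with no uncoupler, while a few cells still look fresh. We need a supplement that holds both, and 20 µM (S)-nitro-blebbistatin does so. Ordinary blebbistatin at about 6.5 µM holds length with a slight drop in p, but its autofluorescence hampers FRET.

The procedure follows:

1. Assign each isolation's four wells to these three supplements and no supplement.
2. Plate on laminin with 10% serum and the assigned drug. After four hours at 37°C, replace this with serum-free medium containing the same drug and the vector.
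3. Image random wide fields at 0 and 40 hours, so that appearance cannot influence sampling.
4. Estimate spindle percentage as 100 × elongated cells / all cells. Record cells per field, since detachment of rounded cells inflates p.
5. Trace midline lengths and state whether rounded cells are included, which distinguishes L from S. Start both plot axes at zero.
6. Pilot about three isolations, then use the decline in BDM and its variability to choose a sample size that can detect a decrease.
7. Wash out the drug, then compare firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining with fresh cells.

The pilot also tests the prediction locally, which matters because evidence is slim and other labs' results are mixed. Do not assume strict equivalence to fresh cells or preservation past 40 hours.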